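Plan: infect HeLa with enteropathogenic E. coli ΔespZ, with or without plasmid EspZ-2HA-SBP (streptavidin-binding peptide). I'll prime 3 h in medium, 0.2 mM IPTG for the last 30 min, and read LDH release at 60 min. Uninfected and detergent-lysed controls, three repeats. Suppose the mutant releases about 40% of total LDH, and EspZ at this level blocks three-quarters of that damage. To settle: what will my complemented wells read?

Let's put the comparison on the board: we subtract uninfected release from each well, then divide by detergent-lysed release minus that same background. What differs between these wells besides protection by EspZ?

First, the complemented strain makes a tagged protein. SBP plus two HA tags is a large addition to something as small as EspZ, and could hinder delivery or membrane insertion. But we have supposed that EspZ, as expressed here, blocks three-quarters of the damage. Any cost of the tag is already inside that figure, so we shouldn't charge for it twice.

Second, that strain carries an induced plasmid, so it could grow more slowly and look protective simply by infecting less. It would take a substantial shortfall to mimic a fourfold drop, and 30 minutes of induction followed by an hour of infection gives little opportunity. Matching the inocula after priming and giving both strains IPTG covers most of this.

Third, infected wells contain bacteria while our detergent standard may not, so loss of LDH activity through acidification or degradation wouldn't cancel. Over just 60 minutes in buffered medium, that should be small, and similar for both strains.

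We therefore expect the complemented wells to read about 10% of total LDH, a quarter of the mutant's 40%, after background subtraction. If the 40% is a raw figure, only the portion above background shrinks: with an illustrative 5% uninfected release, we would read 5 plus a quarter of 35, or about 14%.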